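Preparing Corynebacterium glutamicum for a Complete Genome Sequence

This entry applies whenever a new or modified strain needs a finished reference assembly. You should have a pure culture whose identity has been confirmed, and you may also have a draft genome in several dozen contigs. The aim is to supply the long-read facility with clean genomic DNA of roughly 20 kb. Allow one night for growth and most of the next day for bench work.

Most people reach first for the bead beater, which opens these cells but can chop their DNA to 2–8 kb. The usual fallback, a long soak in detergent, can fail to release DNA at all. Use detergents together with Zymolyase from the yeast shelf. The bacterium has no yeast β-1,3-glucan, but Zymolyase is a mixture that includes protease, which may help the detergents get through.

1. Spin a saturated 25 ml overnight LB culture for 5 minutes at 4,000 × g to remove the medium.
2. Take up the cells in 2 ml of 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80, 250 mM NaCl, 5 mM DTT, 2 mM EDTA and 1 mg/ml RNase A. Keep every ingredient, because it is not known which are dispensable.
3. Include 30 units of Zymolyase 100T (0.3 mg at 100 units/mg). Do not swap in purified glucanase, which would lack the protease. The mixture works despite the SDS and requires neither lysozyme nor proteinase K.
4. Heat at 50°C for 30 minutes. This is warmer than yeast protocols on purpose, as it is meant to favor the protease.
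5. Move to 37°C for 3 hours, tilting occasionally. Thickening signals the release of long DNA, while a watery lysate suggests unopened cells.
6. Extract with phenol:chloroform:isoamyl alcohol in the hood, then precipitate with isopropanol. Invert and use wide-bore tips to avoid breaking the DNA.
7. Redissolve and run a low-percentage or pulsed-field gel. Expect about 20 kb; a smear under 10 kb points to shearing or degradation.
8. Quantify by fluorometry, as there is no established yield to rely on.

The evidence for this recipe is thin, and the protease explanation remains a hypothesis. For each new strain, include a tube without Zymolyase to see what it contributes. Pilot any use that needs much longer DNA, and remember that reads may be considerably shorter than the extracted fragments.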